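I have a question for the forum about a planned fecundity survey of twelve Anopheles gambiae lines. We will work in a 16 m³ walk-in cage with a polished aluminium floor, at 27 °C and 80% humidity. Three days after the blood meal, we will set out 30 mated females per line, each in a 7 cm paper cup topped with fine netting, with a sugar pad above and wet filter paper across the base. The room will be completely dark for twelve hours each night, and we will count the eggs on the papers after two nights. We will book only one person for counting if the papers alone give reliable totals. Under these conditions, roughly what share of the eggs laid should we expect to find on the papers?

The share depends on where an egg can go once it leaves the female. Anopheles gambiae can lay while settled on a wet surface or drop eggs from flight or a perch, so some scattering is possible.

A polished floor might seem a competing site, because a reflective surface could resemble water to a free-flying female. Here, however, each female is confined in her own netted cup and cannot reach it. Complete darkness also removes reflections during the main laying period. Darkness could make laying less well aimed, but the wet paper spans the base, so a dropped egg lands on the same surface as a deliberately placed one.

The remaining destinations are the wall, the netting and the sugar pad. The wall and netting are comparatively dry and unattractive. The pad is moist, but lies overhead beyond the mesh, and eggs released there would mostly fall. A few could stick to the damp foot of the wall or slip under the paper's edge, which should be a minor loss.

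Eggs could also change before counting. At 27 °C, hatching takes about two days, so the earliest eggs would only be approaching it after the second night, and any that hatched would leave countable shells. The 80% humidity slows drying, and eggs on a paper that did dry would still be there. Some females may retain their eggs in a small cup, but that affects how many are laid rather than the share recovered.

Nearly all the eggs laid should therefore be on the papers, probably 95% or more. That figure is a judgement from the cup's geometry, but confidence in near-complete recovery is high. The papers alone should give reliable totals, and booking one counter on that basis is reasonable.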